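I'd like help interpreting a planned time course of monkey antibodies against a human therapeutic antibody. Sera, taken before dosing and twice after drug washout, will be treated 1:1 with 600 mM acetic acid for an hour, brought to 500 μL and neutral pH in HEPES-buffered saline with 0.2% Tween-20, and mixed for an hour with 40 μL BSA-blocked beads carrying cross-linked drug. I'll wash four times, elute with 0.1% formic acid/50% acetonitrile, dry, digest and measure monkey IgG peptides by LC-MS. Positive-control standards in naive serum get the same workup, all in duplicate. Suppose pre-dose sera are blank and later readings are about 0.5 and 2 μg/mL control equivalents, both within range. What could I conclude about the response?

Your signal comes from monkey IgG retained on the drug beads. Nonspecifically bound IgG, or shared peptides from leached human drug, could contribute, but both should also appear before dosing. Without an induced response, the later samples should look like your blanks. Residual circulating drug could hide antibody, although washout and acid dissociation make substantial masking unlikely.

Some antibody will be lost during capture, washing and elution, but your standards undergo the same steps, so shared losses are calibrated out. To erase the trend, recovery would have to differ about fourfold between time points. Affinity maturation could improve recovery somewhat, but bivalent binding to drug-coated beads cushions that difference, and acid with 50% acetonitrile should elute broadly. Both readings being within range also argues against bead saturation.

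You could conclude that dosing induced drug-binding IgG and that, taking the readings in the order given, the measured response rose about fourfold, from 0.5 to 2 μg/mL control equivalents. Keep those units, since the monkey antibodies need not recover exactly like your control. The assay does not establish neutralising activity or measure IgM.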